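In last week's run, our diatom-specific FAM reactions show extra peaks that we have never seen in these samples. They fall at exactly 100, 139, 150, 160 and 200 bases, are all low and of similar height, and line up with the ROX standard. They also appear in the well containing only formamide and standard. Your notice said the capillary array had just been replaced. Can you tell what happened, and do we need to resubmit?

This is almost certainly pull-up, where some ROX signal is read in the FAM channel. Those sizes are all fragments of the standard, and their presence in the standard-only well rules out your PCRs as the source. You probably don't need to resubmit.

There are two likely causes, both at our end:

1. The spectral calibration no longer matches the optics after the array change. This is much the likelier, and the fix is a new calibration for your dye set.
2. The standard is overloading the detector, if the new array gives stronger signal. The ROX peaks would be off scale or flat-topped in the raw data, and the fix is less standard or a shorter injection.

We can tell them apart by checking the raw ROX heights, then recalibrating and injecting standard alone, which should give a flat FAM trace.

Meanwhile, your peaks away from the standard's positions should be usable, as pull-up of this kind doesn't affect sizing. Flag any FAM peak within about one base of a ROX fragment, using the standard-only well as a guide to the artefact's height. Avoid raising the overall threshold, which would discard real minor diatom peaks.

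If any expected fragments overlap those positions, send us the sample names for a rerun after recalibration. Keep your leftover PCR products frozen and dark, in case we need fresh aliquots.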